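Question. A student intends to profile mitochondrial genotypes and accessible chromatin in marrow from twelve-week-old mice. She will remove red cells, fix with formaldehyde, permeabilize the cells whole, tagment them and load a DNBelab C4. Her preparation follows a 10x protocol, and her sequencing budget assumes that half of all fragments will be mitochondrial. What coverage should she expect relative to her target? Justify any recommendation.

Model answer. The plan assumes that a sample preserved for one platform will be an equally good template on another. Preservation that ties DNA to surrounding proteins can hinder the enzymes that later read it, and how much this matters depends on the downstream chemistry. An expected yield therefore cannot simply be carried between systems.

In her case the ties are formaldehyde crosslinks, which may impede the polymerase once cells are inside C4 droplets. That mechanism is unconfirmed, and would not by itself predict which fragments suffer most. It is an empirical point, from limited work in cell lines, that formaldehyde on C4 leaves the mitochondrial share below about a fifth. If marrow behaves similarly, she will reach roughly a third of her target depth. Variants will be missed in cells that carry them, and related cells may appear unrelated.

She should replace formaldehyde with cold methanol, which fixes without crosslinking. On C4 this gives about half mitochondrial fragments in mouse marrow, as her budget requires, and in cell lines it also improves transcription start site enrichment. Washed cells should spend 10 minutes on ice in 1 mL of precooled absolute methanol, then be pelleted at 300 × g, washed in cold PBS and permeabilized. She should set the final read count from a pilot's mitochondrial fraction.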